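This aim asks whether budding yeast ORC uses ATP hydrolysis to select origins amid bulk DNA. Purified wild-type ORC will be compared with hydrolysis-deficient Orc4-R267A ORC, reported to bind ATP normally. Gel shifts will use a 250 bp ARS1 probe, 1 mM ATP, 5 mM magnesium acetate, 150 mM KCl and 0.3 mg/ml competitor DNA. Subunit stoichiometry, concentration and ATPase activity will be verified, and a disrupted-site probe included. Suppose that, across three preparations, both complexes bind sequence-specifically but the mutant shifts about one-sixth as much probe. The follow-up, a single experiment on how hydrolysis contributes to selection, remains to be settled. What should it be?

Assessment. The choice of follow-up depends on whether the sixfold deficit can be attributed to hydrolysis at all. Poor protein is an unlikely explanation, given three preparations with verified stoichiometry and concentration. Loss of sequence recognition is also unlikely, because the mutant still distinguishes ARS1 from the disrupted site. The abundant competitor makes a kinetic explanation attractive, in which hydrolysis releases ORC from bulk DNA so that it can search again, and this would suggest a competitor titration or a dissociation experiment.

Those experiments, however, assume that the mutation removes catalysis and nothing else. Arg267 is an arginine finger that reaches from Orc4 to the ATP bound by Orc1. It lies at a subunit interface and can help sense the terminal phosphate as well as cleave it. Normal ATP binding does not establish that the complex adopts the normal ATP-bound conformation. This matters because origin recognition by yeast ORC is understood to require bound ATP without its hydrolysis, and origin DNA suppresses the ATPase. A pure catalytic defect would thus be expected to preserve binding. At 150 mM KCl with heavy competition, a modest structural weakening could produce the observed loss and also mimic a search defect in a titration.

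Hydrolysis therefore needs to be blocked by a route that leaves the arginine intact. The follow-up should be the same gel shift, comparing wild-type and mutant ORC side by side in ATP and in ATPγS, with competitor and the disrupted-site probe retained. Both complexes should be equilibrated with nucleotide before meeting DNA, so that carried-over ATP exchanges, and the analogue should be freshly purified, since contaminating ADP could itself reduce binding.

If hydrolysis drives selection, ATPγS should bring wild type down towards the mutant while changing the mutant little. If wild type still binds well and the gap persists, the deficit reflects another effect of the substitution. The second outcome is considerably more likely, and would argue that selection under these conditions needs only ATP binding.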